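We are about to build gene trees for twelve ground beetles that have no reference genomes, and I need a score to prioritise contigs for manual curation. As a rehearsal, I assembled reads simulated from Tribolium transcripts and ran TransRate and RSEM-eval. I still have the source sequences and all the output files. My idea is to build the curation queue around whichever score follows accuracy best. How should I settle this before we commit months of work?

Base the decision on two comparisons, one including the bottom-scored contigs and one excluding them. A redundant contig can have its reads assigned to a better contig and receive a bottom score even though its sequence is right. The tools can be affected unequally, so a single correlation might commit you to a scorer whose lead comes entirely from its handling of redundancy.

Start by linking your Tribolium contigs to their sources with reciprocal best alignments. Record unlinked contigs separately, without treating them as errors. Give each linked contig an accuracy of F = 2PR/(P + R), where P and R are its correct bases divided by contig length and transcript length, respectively.

Draw a scatterplot for each score and see whether bottom values persist at high F. Label contigs at TransRate's minimum, and start with a threshold of zero or lower for RSEM-eval, checking it against assigned reads. Keep any clamping to the plots. Because bad assemblies also earn low scores, make sure the accurate labelled contigs have hardly any reads and are contained in others.

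Now obtain both Spearman correlations for the whole linked set, with ties given average ranks. Remove every contig that either tool labelled and obtain them again. Put the results next to each other, showing the number of contigs, the two correlations, and their difference with a paired bootstrap interval. Note your thresholds and the number labelled by each tool.

The first result describes the scores as your pipeline would receive them. The second describes grading among contigs with read support, and needs the first beside it because the scores determined which rows remained.

If the same tool leads both times, build your queue around it. Otherwise, record that the ranking depends on bottom-scored contigs and keep both scores available to your curators. One simulation is limited evidence, so rerun this if the beetles will use a different assembler.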